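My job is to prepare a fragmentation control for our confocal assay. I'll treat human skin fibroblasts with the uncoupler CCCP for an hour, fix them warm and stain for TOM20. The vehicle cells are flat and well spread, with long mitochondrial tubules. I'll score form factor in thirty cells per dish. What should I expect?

This judges objects by their shape, which invites overcounting if something unrelated looks like the target. Pollen counters, for instance, can take stained blobs, probably leaked cytoplasm, for living grains. The mitochondrial equivalent is a budding dot passing for a short tubule, so that fission raises the score.

But that reversal requires controls that are already almost round, near the floor of 1, with nowhere to go but up. Mine start as long tubules, with a great deal of perimeter for their area. Cutting them into short pieces brings them closer to circles.

I expect form factor to fall. I'll run the standard analysis and read a drop relative to vehicle as fragmentation.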